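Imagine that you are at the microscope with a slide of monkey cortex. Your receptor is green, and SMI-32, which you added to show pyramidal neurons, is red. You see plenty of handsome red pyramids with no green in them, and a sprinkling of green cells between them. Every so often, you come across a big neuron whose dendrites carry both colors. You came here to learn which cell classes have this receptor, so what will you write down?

Most people write "a few putative pyramidal cells," and even that goes too far. SMI-32 also stains certain big multipolar neurons, probably interneurons. They are uncommon, but by searching for green you may have picked out exactly those cells. Remember that all your obvious pyramids were negative. Will your antibody controls warn you? They will not, because both antibodies are binding correctly.

So write "type undetermined," and do two things. Take a confocal stack and follow those dendrites home. Do you find a pyramidal body with one main trunk rising toward the pia, or several similar branches spreading like spokes? Next, stain more sections from that area for the receptor and neurogranin, an independent principal-cell marker. Keep the receptor staining just as strong, or you may hide the overlap.

A trunk and neurogranin together earn the word "pyramidal." Spokes without neurogranin mean "probably interneurons," and a split verdict means "unresolved." This warning rests on limited, qualitative macaque observations, and your receptor may really be in pyramidal cells. These checks are how you find out.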